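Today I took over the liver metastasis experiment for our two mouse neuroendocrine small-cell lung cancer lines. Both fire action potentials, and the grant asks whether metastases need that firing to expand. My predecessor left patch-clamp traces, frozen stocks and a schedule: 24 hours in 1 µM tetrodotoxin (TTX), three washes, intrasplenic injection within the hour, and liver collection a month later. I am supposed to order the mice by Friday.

This schedule leaves the cells unblocked for their entire month in the mouse. A day of silence can also provoke compensation, so washed cells may arrive hyperactive and produce more tumour. I would then wrongly conclude that firing holds metastases back. Injecting within the hour probably just moves the rebound into the animal.

The essential change is to inhibit during growth. Systemic TTX is too toxic, so my order of work is as follows.

First, I will run colony assays with vehicle, continuous 1 µM TTX, and 24-hour TTX followed by washing. If firing helps, I expect fewer colonies under continuous block and more after washing. Non-excitable cells should ignore both. A quick viability assay could miss all of this.

Second, I will sample phospho-CREB at baseline, under TTX and at several times after removal, adding calcium imaging if possible. Rebound firing is still an inference with no known duration, so I cannot trust a rest period to fix it.

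Third, I will introduce luciferase and the chloride channel PSAM4-GlyR into both lines. I must record whether uPSEM817 really suppresses their firing, since that depends on their chloride gradients. I will also record after withdrawing it.

Fourth, I will set up four groups per line, crossing channel or no channel with ligand or vehicle. The dose is 0.3 mg/kg intraperitoneally, five days a week, with shorter gaps if withdrawal produces overshoot. The grant concerns expansion, so I will start on day three and follow bioluminescence and survival. A seeding question would need inhibition from injection onward.

Finally, I will conclude that firing promotes expansion if growth slows only with channel plus ligand. The animal evidence for this approach is thin, so I need a pilot to estimate the effect size. Friday's order can wait until the cells are validated.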